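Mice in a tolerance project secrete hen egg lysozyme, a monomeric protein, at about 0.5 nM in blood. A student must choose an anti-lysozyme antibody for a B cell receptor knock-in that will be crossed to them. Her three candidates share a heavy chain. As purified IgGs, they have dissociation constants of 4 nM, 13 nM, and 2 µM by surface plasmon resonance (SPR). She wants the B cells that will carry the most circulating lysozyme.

**Question 1. How much of the choice do her data settle?**

They suggest that the micromolar clone will be weakest, but leave the other two unresolved. Inserting the SPR values into C/(C + KD) assumes that a membrane receptor binds as its soluble IgG does. That assumption can fail badly enough to reverse a severalfold difference, even for a monomer on cells with matched receptor levels.

**Question 2. What should she measure, and which result decides?**

She should measure binding on B cells, as follows.

1. She transduces each light chain, plus a nonbinding control, into IL-7-cultured marrow from RAG-deficient mice carrying the heavy-chain transgene.
2. She selects the same narrow band of surface immunoglobulin in all samples, staining with a Fab to prevent crosslinking.
3. She titrates singly biotinylated lysozyme, matching the form the mice make, from below 0.5 nM to saturation.
4. She repeats this with unlabeled lysozyme, brief washes of fixed length, and a noncompeting detection antibody. Occupancy is (signal − background)/(saturated signal − background).
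5. She chases labeled lysozyme with excess unlabeled protein, fits signal = background + amplitude × exp(−koff × t), and calculates the half-life as 0.693/koff.

Occupancy near 0.5 nM decides, backed by half-life. Should the 13 nM clone lead on cells, she should choose it.

**Question 3. What remains uncertain, and how can she check it?**

Reversal has thin support, drawn from insulin receptors, and no established cause. She cannot assume that it occurs with lysozyme or that membranes always improve binding. To confirm her choice, she should preload cells with low-nanomolar biotinylated lysozyme, crosslink with avidin, and record calcium alongside an anti-IgM control. Responses to high soluble doses can give a misleading order. Before making the knock-in, she should transfer cells into the lysozyme-expressing strain and, about a week later, stain for captured lysozyme in spleen and draining lymph nodes.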